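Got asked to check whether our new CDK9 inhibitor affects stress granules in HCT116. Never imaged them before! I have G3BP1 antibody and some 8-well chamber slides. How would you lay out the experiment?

I'd test whether the inhibitor causes granules by itself and whether it changes the response to sodium arsenite. Blocking transcription can suppress granules, probably by depleting cytoplasmic mRNA, and you'll only see that in stressed cells. Use the four columns for vehicle and low, middle and high inhibitor doses (say 0.3, 1 and 3 times the cellular IC50), with matched DMSO at 0.1% or less. Leave the top row unstressed and give the bottom row arsenite, so the vehicle column supplies your negative and positive controls.

Seed about 20,000 to 30,000 cells per well in 300 µl, aiming for 60% confluence two days later. HCT116 cells clump and lift easily, so disperse them well and coat with poly-D-lysine. Pretreat for 2 hours, then add 500 µM arsenite for 45 minutes with the inhibitor still present. Arsenite is toxic, so collect the waste separately. That dose should give granules in nearly every control cell and can mask subtle effects, so run a second slide at 100 to 200 µM.

Fix in 4% paraformaldehyde for 15 minutes, permeabilise in 0.2% Triton X-100 for 10, and block in 3% BSA for 30. Stain for G3BP1 for an hour (try 1:500 unless the datasheet says otherwise), then with secondary and DAPI for another hour, washing three times after each antibody. Granules appear as bright cytoplasmic spots against an otherwise diffuse signal.

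Image at 40x or 63x with identical settings, choosing fields by DAPI. Score at least 100 cells per well blind, counting those with three or more granules as positive, and do three independent runs. Granule number and area per cell can reveal smaller changes.

Add a 6-hour pretreatment even if 2 hours shows nothing, since mRNA takes time to run down. If you see an effect, compare with an established CDK9 inhibitor such as NVP-2. Confirm with a second marker such as eIF3b, and check target engagement by blotting for Pol II phospho-Ser2. Avoid overnight treatment initially, as CDK9 inhibition depletes MCL1 and apoptosis will confuse the scoring.

G3BP1 also labels other assemblies, so if the inhibitor alone gives spots, call them "stress-like granules" for now. Canonical stress granules contain eIF3b and dissolve in cycloheximide (100 µg/ml, 30 minutes), so test both alongside your arsenite control.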